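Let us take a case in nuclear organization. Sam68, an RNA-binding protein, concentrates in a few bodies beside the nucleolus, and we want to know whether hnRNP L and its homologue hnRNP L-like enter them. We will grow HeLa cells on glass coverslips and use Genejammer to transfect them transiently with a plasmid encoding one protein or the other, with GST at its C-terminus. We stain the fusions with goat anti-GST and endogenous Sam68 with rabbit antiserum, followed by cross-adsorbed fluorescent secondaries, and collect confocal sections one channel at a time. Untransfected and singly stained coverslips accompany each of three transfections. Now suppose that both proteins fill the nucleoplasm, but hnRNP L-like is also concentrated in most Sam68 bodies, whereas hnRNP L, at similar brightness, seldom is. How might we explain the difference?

Let's start with what we attached. GST adds about 26 kDa and dimerizes, so it could strengthen weak binding, or conceivably carry a protein into the bodies. But both proteins have the same tag at the same end, and hnRNP L seldom accumulates there. If GST supplied the targeting, we would expect both to do so. It would have to act very differently on two related proteins to create this contrast, which is possible but unlikely.

Next we have transfection, which can stress cells and overload binding sites. Both sets receive the same reagent, and similar brightness with the same antibody suggests similar fusion levels, so simple overexpression is a poor explanation. As for staining, an antibody that recognized the bodies, or Sam68 signal leaking between channels, would also light them up in the hnRNP L cells. Our untransfected and singly stained coverslips check this directly.

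So we can read this as a real difference between the homologues. Most likely, hnRNP L-like binds something in the bodies more strongly, whether Sam68, another resident protein or an RNA, and is retained there. Differences in their RNA-recognition domains, or in their more divergent N-terminal and linker regions, could account for that. hnRNP L may still pass through without accumulating, and colocalization does not establish direct binding to Sam68. We could swap domains to map the targeting region, then use co-immunoprecipitation with and without RNase to ask whether any association depends on RNA.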